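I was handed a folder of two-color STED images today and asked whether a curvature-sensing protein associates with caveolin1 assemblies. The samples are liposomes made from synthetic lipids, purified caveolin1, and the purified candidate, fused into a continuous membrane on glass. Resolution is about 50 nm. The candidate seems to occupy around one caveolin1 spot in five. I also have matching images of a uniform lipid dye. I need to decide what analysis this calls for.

In cell membranes, an overlap this low would worry me. Caveolae often border clathrin coats, and protein on those coats can appear caveolar while beating randomization, so I would need clathrin in a third color. These membranes, however, were built from purified components and contain no clathrin. That channel would have nothing to show.

Two colors will do. I will count caveolin1 spots with above-background candidate signal and compare that fraction with randomized positions and the lipid dye. If it reproducibly exceeds both, I will report association in this reconstituted system.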